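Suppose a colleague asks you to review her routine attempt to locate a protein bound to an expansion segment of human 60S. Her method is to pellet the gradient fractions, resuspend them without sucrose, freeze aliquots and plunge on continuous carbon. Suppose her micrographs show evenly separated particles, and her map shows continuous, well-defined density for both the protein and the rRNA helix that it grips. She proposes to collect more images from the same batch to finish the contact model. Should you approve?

The proposal is sound. A frozen stock, no sucrose and a peripheral target do justify a second look, because large subunits prepared that way can aggregate and lose order in their outer rRNA. Neither a carbon support nor a sharp core rules that out. Had her particles been clumped or the helix broken up, the review would have recommended trying about 12% sucrose in the stock and 1.2% on the grid before interpreting the site.

Her own data answer the concern. The particles are dispersed, and the density is clear exactly where she needs it. Her conclusion rests on a contact that she can see, and she is drawing no biological meaning from absent density. Remaking the sample would spend material and microscope time on a fault that this batch does not show at her site.

She should collect the additional images under the same conditions, refine the region and check the model against the local density in the ordinary way. Approve the collection with her method unchanged.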